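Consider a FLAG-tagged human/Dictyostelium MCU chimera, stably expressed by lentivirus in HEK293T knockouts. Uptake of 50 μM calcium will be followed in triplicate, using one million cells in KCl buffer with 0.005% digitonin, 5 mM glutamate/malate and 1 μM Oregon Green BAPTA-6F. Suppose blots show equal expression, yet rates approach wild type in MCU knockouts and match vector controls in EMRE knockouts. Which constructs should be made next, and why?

Your dye reports calcium remaining in the bath, so a flat trace could mean either an inactive channel or no driving force. An artificial channel might depolarise mitochondria, but it would have to do so severely and only in the EMRE knockouts, since the same amount of protein supports nearly normal uptake in MCU knockouts. Losing EMRE does not itself collapse the potential, and you supply respiratory substrates, so this is unlikely. The dye will also start near saturation at 50 μM calcium, which could hide slight residual activity, but it plainly detects wild-type clearance.

The other difference is that EMRE knockouts retain human MCU, which might assemble with the chimera and inhibit it. To reduce uptake to vector levels, it would have to poison nearly all the channels. That is unlikely with typical lentiviral expression, which should leave a good share of chimera-only tetramers. An EMRE-independent chimera should therefore have cleared at least some calcium.

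I would read this as a functional channel that needs EMRE. Since Dictyostelium MCU works without EMRE, the human portion has introduced that requirement. Next, divide that portion into smaller blocks and place each in the Dictyostelium backbone to find the smallest that confers dependence. Also make the reciprocal swaps, putting the corresponding Dictyostelium blocks into human MCU, to see which frees it from EMRE. That gain of function is especially informative because misfolding can hardly explain it. Put junctions in conserved stretches, preserve the DIME motif, targeting sequence and tag, and test in both knockouts alongside both parents. Constructs active in both are EMRE-independent, those active only in MCU knockouts are dependent, and those inactive in both are uninformative. Then narrow the decisive block with short swaps and point mutations.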